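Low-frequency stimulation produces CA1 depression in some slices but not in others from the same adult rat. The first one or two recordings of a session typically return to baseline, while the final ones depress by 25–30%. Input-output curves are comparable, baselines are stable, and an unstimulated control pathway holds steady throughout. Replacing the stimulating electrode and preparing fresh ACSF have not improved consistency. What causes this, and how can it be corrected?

The likeliest cause is insufficient recovery after slicing. In adult rat slices, 1 Hz LTD can be absent for the first three hours or so and then grow over several more, even though basal transmission looks normal throughout. The mechanism is unsettled. Your stable control pathway argues against rundown in the late slices.

Hold the slices in oxygenated ACSF at 28 to 30 °C for at least five hours, and start the train five to seven hours after dissection, which fits about two slices per rig. The timing may differ on your rig, so plot existing LTD results against time since dissection and choose a window where the curve has flattened. Keep the holding temperature and that window consistent.

The main alternative is that the rig changes through the session, particularly through slow warming or equilibration of the ACSF. To distinguish these, run the rig for an hour beforehand, measure temperature and pH in the chamber, and delay the first recording until your usual late slot. If that slice depresses, cut a second rat later on another day and test it early on the same warmed rig. Failure there confirms that slice age matters.

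If you always take slices in cutting order, randomize them, since dorsal and ventral hippocampus differ in plasticity. Should LTD remain variable, check that your calcium/magnesium ratio is above 1.5, then try 900 pulse pairs at 1 Hz with a 50 ms interval, checking the receptor dependence with D-AP5.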